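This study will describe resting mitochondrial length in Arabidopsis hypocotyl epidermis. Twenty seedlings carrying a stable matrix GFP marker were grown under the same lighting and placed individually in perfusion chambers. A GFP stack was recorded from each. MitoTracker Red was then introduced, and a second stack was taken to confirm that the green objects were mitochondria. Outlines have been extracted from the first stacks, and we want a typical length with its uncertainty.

We will analyze the extracted lengths directly, without adjustment.

A baseline becomes doubtful when it is measured after exposure to MitoTracker Red, which can make mitochondria look longer than they do in unstained reporter plants. Switching to the green channel would not remove that doubt, because any real elongation would appear there too. Here, all outlines come from stacks recorded before the dye entered the chamber, so it cannot have affected them. The later images serve only to identify the organelles.

1. We will check that the same segmentation settings were used throughout, and exclude objects cut off by the stack boundaries.
2. Each seedling will contribute its median length, because mitochondria within a plant are not independent replicates.
3. We will report the mean of the twenty medians, with a 95% confidence interval extending 2.09 standard errors on either side.
4. We will plot all seedling values and state the marker, tissue and light history.

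The result will be presented as resting length in unstained hypocotyl epidermis of this reporter line. No additional staining control is required.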